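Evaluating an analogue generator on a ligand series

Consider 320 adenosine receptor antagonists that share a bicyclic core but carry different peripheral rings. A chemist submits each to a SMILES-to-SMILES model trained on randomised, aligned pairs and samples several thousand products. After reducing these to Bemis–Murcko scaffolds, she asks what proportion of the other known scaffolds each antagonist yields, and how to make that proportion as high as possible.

Aligned SMILES pairs often share their opening tokens. A left-to-right model trained on them therefore seems to conserve early atoms and modify late ones. Since canonical or random strings frequently open on the periphery, they protect the wrong part.

The chemist should enumerate atom orders and choose, for each antagonist, one that spells out the core before the substituents as far as branching allows. Sampled recall can rise severalfold, and imposing the core as the output prefix adds a smaller increment. Because evidence is slight, she should verify the gain against canonical inputs on a subset.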